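Agreement is weak evidence when the agreeing measurements could fail for the same reason. Learn this through two examples.

Antibody-based mapping can overlook proteins bound to DNA near gene starts, possibly because other machinery obstructs it. A second survey using that principle tends to overlook the same sites, making a false absence look confirmed.

A fluorescent reporter may carry a piece of the protein it replaces. An antibody against that protein then stains the reporter too, so their perfect overlap says nothing about whether expression is faithful.

Now apply the idea.

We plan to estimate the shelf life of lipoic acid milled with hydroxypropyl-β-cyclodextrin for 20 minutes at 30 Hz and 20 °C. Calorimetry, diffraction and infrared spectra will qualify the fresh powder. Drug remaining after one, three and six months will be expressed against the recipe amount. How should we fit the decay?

The starting value rests on related checks, which can jointly certify something that none measures.

| Case | Apparent confirmation | Shared weakness |
|---|---|---|
| Mapping | Two negative surveys | Same sites missed |
| Reporter | Two matching signals | Same molecule detected |
| Powder | Three signs of complexation | Crystal loss mistaken for intact complex |

Drug lost in preparation would be charged to storage, making shelf life look too short.

Even brief, cooled milling can cost about 40% of lipoic acid, probably through impact heating and shear. That figure is too narrowly based to serve as a correction. Assay several fresh portions by HPLC on day zero, beside an unmilled mixture, and fit the decay from that measured content. If initial recovery is poor, compare spray-drying and freeze-drying before committing six months to the powder.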